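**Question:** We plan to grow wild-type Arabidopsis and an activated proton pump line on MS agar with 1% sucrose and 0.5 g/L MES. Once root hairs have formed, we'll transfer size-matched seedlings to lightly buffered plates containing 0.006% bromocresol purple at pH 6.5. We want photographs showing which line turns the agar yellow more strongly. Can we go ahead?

**Best answer:** You have a source releasing material into a stationary gel, where it will pile up and change the chemistry. That causes trouble when an experiment assumes constant surroundings. In comparisons of hair length, for instance, activated roots acidify weak buffer and shorten their own hairs, disguising what the pump does.

But your readout is the pH change itself. The dye yellows near pH 5.2, so acid has to accumulate for you to see anything, and strong buffering would suppress your signal. Go ahead with the plates as described, and photograph both lines under the same lighting at the same interval after transfer.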